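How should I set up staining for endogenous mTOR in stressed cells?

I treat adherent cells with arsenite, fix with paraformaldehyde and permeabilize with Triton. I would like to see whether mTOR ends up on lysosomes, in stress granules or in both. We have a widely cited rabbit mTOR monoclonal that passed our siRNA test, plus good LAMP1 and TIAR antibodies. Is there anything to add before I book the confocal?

Add a second mTOR antibody, so that you have one suited to each compartment. Cell Signaling 7C10 shows lysosomal mTOR after arsenite, while Santa Cruz sc-1549-R shows it in granules. Either alone can make the other location look empty, and your siRNA test only validates the signal you can already see.

Both are rabbit, so use separate, identically handled coverslips. Put 7C10 with LAMP1 on one and sc-1549-R with TIAR on the other, and do likewise for untreated cells. If you cannot buy sc-1549-R, try antibodies to several different epitopes on arsenite-treated cells.

Score each stain as intensity within the marker mask divided by intensity in the surrounding cytoplasm. Those ratios cannot tell you each compartment's percentage of total mTOR. If you care about mTORC1, stain an extra pair for Raptor, which can leave lysosomes while mTOR remains.

The antibody difference rests on qualitative observations, and cross-reactivity remains possible, so run your siRNA control on the granule staining too.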